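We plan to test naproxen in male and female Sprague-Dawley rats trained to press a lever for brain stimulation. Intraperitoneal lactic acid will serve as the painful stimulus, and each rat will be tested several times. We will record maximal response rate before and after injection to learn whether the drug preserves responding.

1. Pilot each sex separately with saline, 0.9% and then 1.8% acid, at 1 ml/kg on different days. In Fischer 344 rats, 1.8% lowers maximal rate only in females. Results differ between labs, so check your strain.
2. Go higher only as needed, in small steps. Although 5.4% works in Fischer 344 males, limited evidence suggests it can depress females for weeks.
3. Retest only after original baselines return, since same-day comparisons hide lasting depression.
4. Share a concentration if it causes similar, partial, reversible drops. Otherwise, try matching drops with different concentrations, and analyze each sex separately.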